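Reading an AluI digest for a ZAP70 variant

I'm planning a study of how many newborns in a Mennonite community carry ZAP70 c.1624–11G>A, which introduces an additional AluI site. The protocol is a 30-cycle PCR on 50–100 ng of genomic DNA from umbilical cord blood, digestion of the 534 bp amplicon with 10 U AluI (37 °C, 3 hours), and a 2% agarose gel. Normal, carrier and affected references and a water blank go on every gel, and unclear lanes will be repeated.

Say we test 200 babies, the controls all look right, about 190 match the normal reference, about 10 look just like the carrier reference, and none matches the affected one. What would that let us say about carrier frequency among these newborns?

Ten carriers in 200 suggests a carrier frequency of about 5%.

Cord blood can contain maternal cells, so could a carrier mother make her noncarrier baby look heterozygous? She would have to supply a large share of the DNA, whereas the maternal fraction is usually around 1% or less. Both alleles amplify with the same primers, so her variant bands would be faint or invisible, quite unlike your carrier reference.

The estimate therefore stands: about 1 in 20 of these newborns is a carrier, with a 95% interval of roughly 2.4–9% and an allele frequency near 2.5%. Finding no affected babies fits, since random mating would give about 1 in 1,600.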